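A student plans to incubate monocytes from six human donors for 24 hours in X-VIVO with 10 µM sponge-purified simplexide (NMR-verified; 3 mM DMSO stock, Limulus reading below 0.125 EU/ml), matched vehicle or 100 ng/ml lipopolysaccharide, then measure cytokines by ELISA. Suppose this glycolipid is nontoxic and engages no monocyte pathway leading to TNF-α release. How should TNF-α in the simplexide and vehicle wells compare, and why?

TNF-α should be about the same in the simplexide and vehicle wells, with both at a low baseline that may be near the ELISA's detection limit. The lipopolysaccharide wells should show a large increase.

Resting monocytes release little TNF-α until a stimulus switches on its production. Simplexide, by our assumption, supplies no such signal, and because it is nontoxic, it will neither reduce the number of secreting cells nor release inflammatory material from dying ones. Both sets of wells also contain about 0.33% DMSO, so any effect of the solvent, medium or adherence to plastic is shared.

A compound purified from a sponge could carry bacterial endotoxin, to which monocytes are very sensitive, and NMR would not detect such traces. The Limulus reading lets us judge whether there could be enough to matter. Going from 3 mM to 10 µM dilutes the stock 300-fold, so it contributes less than about 0.0004 EU/ml to the culture. At roughly 100 pg per EU, that is at most about 0.04 pg/ml. Monocytes generally need several to tens of pg/ml to release appreciable TNF-α, roughly a hundred times this upper limit or more. Serum-free X-VIVO also lacks the serum lipopolysaccharide-binding protein that helps them respond to low doses. Endotoxin from this stock is therefore too scarce to change the result.

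Baseline secretion will vary among the six donors, so each simplexide value should be compared with the same donor's vehicle value. These paired differences should scatter around zero, while the response to 100 ng/ml lipopolysaccharide confirms that the cells could make TNF-α when stimulated.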